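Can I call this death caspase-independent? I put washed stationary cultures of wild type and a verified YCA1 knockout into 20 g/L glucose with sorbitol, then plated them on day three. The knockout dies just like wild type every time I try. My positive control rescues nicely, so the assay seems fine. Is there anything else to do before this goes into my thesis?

Best answer: Your 20 g/L is 110 mM, roughly tenfold more glucose than full killing requires. That excess can erase nearly three logs of protection from losing YCA1, even while a strong positive control works.

Find the lowest concentration that kills your wild type maximally without hitting the detection limit. Try 1.8 g/L if you cannot titrate, though that value is established in just one background. Rerun both strains there alongside 20 g/L, and compare their log survival ratios between doses, with confidence intervals. Until then, write only "no protection detected at 2% glucose."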